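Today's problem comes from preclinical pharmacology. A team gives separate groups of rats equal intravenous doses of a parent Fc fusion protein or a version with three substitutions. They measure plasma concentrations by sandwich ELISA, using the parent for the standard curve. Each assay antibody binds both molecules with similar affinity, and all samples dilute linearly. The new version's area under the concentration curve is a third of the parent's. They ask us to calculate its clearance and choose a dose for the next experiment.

Notice that two different proteins were read from one protein's curve. Clearance is dose divided by area, so an assay that reports a third of the molecule triples its apparent clearance.

Don't the affinities protect us? They describe each antibody working alone. The detector meets a protein already held by another antibody, and that grip may alter a distant epitope. The mechanism is uncertain and the size and direction are unpredictable, but roughly fourfold errors can occur. A constant factor also preserves linearity, precision and parallelism.

We therefore give each molecule its own calibration. Obtain both purified from the host and process used for dosing, and establish their concentrations by A280. Dilute them in blank rat plasma on a single plate, fit four-parameter logistic curves and examine parallelism. Now compute the response factor, r, as apparent concentration on the parent curve divided by known concentration.

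Read each group against the molecule it received. You may rescue old values by dividing by r only if r is constant across dilutions, and you may share a standard only if r is acceptably close to one. Then test recovery of about five spike levels on several days. Without purified material, you would need an antibody-independent measurement, which in plasma could be targeted mass spectrometry.

What if they later dose both together and have no specific detector? Capture both, cover the unwanted one with an unlabelled antibody, wash, and detect. That blocker has to distinguish them, remaining on the unwanted molecule while falling quickly off the target, and it has to compete with the detector. Test the complete binding sequence by biolayer interferometry, because some detectors get past blockers. Increase the blocker until the unwanted molecule alone gives background, and check target recovery in several mixture ratios.

Now recompute the area and clearance. Raise the dose only if exposure is still low.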